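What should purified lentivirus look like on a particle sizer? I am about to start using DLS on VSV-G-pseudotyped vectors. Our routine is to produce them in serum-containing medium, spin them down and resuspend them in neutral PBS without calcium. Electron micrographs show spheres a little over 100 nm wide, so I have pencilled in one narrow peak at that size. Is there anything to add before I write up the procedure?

Best answer: Pencil in a main peak around 400-500 nm, with some free particles beside it. These virions stick to one another despite their negative charge, and your spin discards most of the serum protein that separates them. Envelope glycans seem responsible, although that explanation is less secure than the clustering.

To identify the peak, make several vector dilutions and add increasing serum, up to 10%, below pH 7.4. What counts is serum per virion, including any carried over. Track the large peak's intensity divided by the free-virus peak's intensity. That ratio should drop as signal moves toward 60-100 nm.

Serum scatters in that range too, so read diluent and a processed mock harvest with identical optical settings. Then pass spare aliquots through a 0.2 µm filter. Dispersed vector retains its signal, whereas clusters are removed. Removal by anti-VSV-G antibody and magnetic beads helps distinguish them from debris.

For routine sizing, filter only your buffer. The sizes above rest on one laboratory's preparations, and chromatographically purified or stabilized vector may differ.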